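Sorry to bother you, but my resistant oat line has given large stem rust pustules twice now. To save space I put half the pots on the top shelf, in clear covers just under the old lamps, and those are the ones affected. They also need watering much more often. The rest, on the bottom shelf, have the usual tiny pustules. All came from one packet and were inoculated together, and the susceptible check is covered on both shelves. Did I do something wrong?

It's no bother, and your seed and inoculation are very probably fine. The top shelf is most likely too warm. Clear covers trap heat from the lamps, which fits the extra watering, and several oat stem rust resistance genes, including Pg3 and Pg4, lose effect as temperatures rise into the mid twenties Celsius. Mixed seed or a different race would have shown up on both shelves.

To check, put a min-max thermometer at leaf height inside a top cover and another on the bottom shelf for a couple of days, shading both from the lamps.

For the next run, keep the plants at about 18 to 20°C, remove the covers once the overnight dew period is over and the leaves have dried slowly, and score at about 14 days. If space is tight, sow in two batches on the bottom shelf. If you need covers for isolation, use ventilated ones further from the lamps, or switch to LEDs. Start with fresh seedlings, since existing pustules won't shrink.

Leave two or three pots in the old position for comparison, with the susceptible check in both places. If only the warm ones of your line give large pustules, you have your explanation. Use the bottom shelf scores for now, but keep both sets, because temperature sensitivity is useful to know about.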